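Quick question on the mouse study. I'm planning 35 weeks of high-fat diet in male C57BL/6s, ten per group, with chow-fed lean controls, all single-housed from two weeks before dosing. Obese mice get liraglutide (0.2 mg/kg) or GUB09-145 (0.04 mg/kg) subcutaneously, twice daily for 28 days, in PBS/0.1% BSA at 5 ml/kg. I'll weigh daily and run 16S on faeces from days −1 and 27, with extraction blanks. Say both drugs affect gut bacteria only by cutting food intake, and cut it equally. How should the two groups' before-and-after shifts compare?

They should look much the same. If food intake is the only route to the gut bacteria and both drugs cut it equally, the two communities get the same push, whatever the difference in dose.

I did wonder about the 56 injections, since repeated handling stress can nudge the gut community by itself. To separate your groups, though, it would have to differ between them, and both get the same vehicle, volume, route, schedule and daily weighing. The PBS/BSA also goes under the skin, so it isn't feeding the bacteria. Any handling effect will be part of both before-and-after shifts, and gives no reason for them to diverge.

So expect shifts of similar size and direction from day −1 to day 27, with broadly the same taxa rising and falling, and no systematic difference between liraglutide and GUB09-145 beyond ordinary mouse-to-mouse scatter.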